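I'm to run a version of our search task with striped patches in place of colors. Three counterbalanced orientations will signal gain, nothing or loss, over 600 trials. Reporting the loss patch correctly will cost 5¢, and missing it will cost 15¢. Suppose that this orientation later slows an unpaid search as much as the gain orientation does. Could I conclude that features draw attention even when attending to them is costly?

My bad outcome has a worse alternative. When an action shrinks a penalty, it can be strengthened even though the balance keeps falling. Here, finding the loss patch saves 10¢ every time, so I'd be paying people to attend to it. Relative reward probably explains why loss colors capture attention under such schedules. For orientations it's only a suspicion, but it would spoil my conclusion, since I might have trained two rewarded features.

To find out, I need the correct response itself to carry the cost. I'll make it lose 10¢ on 80% of loss trials and win 10¢ on the rest, reverse those odds for gain, and pay nothing for neutral. Errors and timeouts will score zero throughout.

My instinct says that people will just stop answering. With colors they largely carry on, when told only that they can win or lose money, so I'll use that instruction and pilot it with stripes. To keep a modest accuracy gap from leaving one orientation undertrained, I'll always present whichever has the fewest correct responses. Afterward I'll ask why they won or lost, and test whether those who mention orientation show more loss capture, as they should if they were spotting the patch and holding back.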